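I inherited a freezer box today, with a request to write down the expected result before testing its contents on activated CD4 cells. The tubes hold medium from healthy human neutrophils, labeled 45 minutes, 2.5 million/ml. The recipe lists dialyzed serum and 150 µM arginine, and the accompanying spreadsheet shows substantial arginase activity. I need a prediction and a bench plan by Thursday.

The most useful thing on these labels is the 45 minutes. That is long enough for neutrophils to release their small T cell stimulant, but far short of the two or three days arginase needs to take over. The spreadsheet tempts me to predict inhibition, yet it only tells me what the enzyme can do in an optimized reaction. I will predict a boost, perhaps severalfold, with no inhibitor required.

To see the direction reverse, I need new supernatants from 30 minutes and 24, 48 and 72 hours, spanning 0.25 to 5 million cells/ml. Each gets a twin containing 1 mM nor-NOHA from time zero. I will add inhibitor-only and arginine-free wells, and check arginine before and after T cell culture.

After 48 hours of activation and 16 with labeled thymidine, I will normalize to each donor's activated medium control. Dye dilution should confirm any rise, and 1,000 µM arginine should reverse any fall. The evidence behind my forecast is narrow, so I will also try complete serum before quoting an effect size.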